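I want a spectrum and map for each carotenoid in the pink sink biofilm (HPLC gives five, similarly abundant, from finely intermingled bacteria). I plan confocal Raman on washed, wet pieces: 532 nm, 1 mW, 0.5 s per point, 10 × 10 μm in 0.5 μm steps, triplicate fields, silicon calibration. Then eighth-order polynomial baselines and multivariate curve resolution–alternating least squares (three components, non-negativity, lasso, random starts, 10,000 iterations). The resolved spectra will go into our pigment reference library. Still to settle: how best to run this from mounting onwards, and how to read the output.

The first comparison is between five pigments and three fitted components. Carotenoids share bands near 1,510, 1,155 and 1,005 cm⁻¹, often differing by only a few to twenty wavenumbers, comparable to their linewidths. With five similarly abundant contributors, none can be assumed negligible, so three components must merge or omit some. Non-negativity, lasso and 10,000 iterations can make such blends stable and convincing without making them pure.

Requesting five components would work only if the pigments varied independently. The focus is roughly 0.4 μm wide and a micrometre or more deep, so it often samples neighbouring bacteria together. Each field gives about 440 spectra but probably few pure ones, and pigments made in a fixed ratio by one organism cannot be separated at any spatial resolution.

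Bleaching also competes with acquisition. One milliwatt in this spot is roughly 10⁶ W/cm², at a wavelength carotenoids absorb. That implies tens of millions of excitations per molecule in 0.5 s, so even a one-in-a-million destruction probability would exhaust the pigment within the dwell. Unequal bleaching would distort the maps further.

As planned, the output will most likely be three carotenoid-like mixtures, which should not enter the library. Instead, collect the five HPLC fractions under dim light, check their identity and purity by absorbance and mass spectrometry, and record their Raman spectra at 532 nm as the references. Mount the biofilm wet under a sealed coverslip, since each map takes about four minutes. Start near 10–50 μW and repeat exposures at one spot to find a dose that preserves the bands. Use a low-order baseline, because an eighth-order polynomial can absorb real signal. Fit the maps against the references, allowing for small shifts inside cells, and test recovery on known mixtures. Report inseparable pigments as groups, and treat intensities as resonance-weighted signals rather than concentrations.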